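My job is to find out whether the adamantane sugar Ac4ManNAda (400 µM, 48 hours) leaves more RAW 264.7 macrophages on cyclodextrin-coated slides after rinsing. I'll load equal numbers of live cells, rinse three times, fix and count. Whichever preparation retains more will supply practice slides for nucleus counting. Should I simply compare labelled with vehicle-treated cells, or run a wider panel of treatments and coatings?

Slower growth at this dose is the obvious objection, but loading equal numbers takes care of that.

More interesting is that I'm applying a tool to something alive, which may react and shift my reading. Light pulses used to measure photosynthesis can, if too frequent, inhibit chilled plants and pass for cold injury. My label likewise acts by itself, raising CD11b, CD86, F-actin and adhesion to ordinary dishes, probably through its adamantane. To credit cyclodextrin binding, I'd need tag-only, sugar-only and uncoated controls.

But I only need to know which preparation leaves more nuclei. A cell that stays because it is activated serves as well as one held by cyclodextrin, so apportioning the two can't change my choice.

I'll run labelled against vehicle, rinse identically, count matching areas and take whichever retains more.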